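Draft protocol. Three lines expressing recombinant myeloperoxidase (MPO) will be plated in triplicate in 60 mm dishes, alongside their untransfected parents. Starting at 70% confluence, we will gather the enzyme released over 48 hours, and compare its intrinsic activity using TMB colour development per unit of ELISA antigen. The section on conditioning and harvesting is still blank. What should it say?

Comments. Background from other cellular peroxidases is the obvious concern, and the untransfected parents will reveal any.

Less obvious is the long gap between release and measurement. Ingredients left together keep reacting, and the one of interest may be partly gone by the time it is assayed. Medium supplemented with keto isoleucine can lose riboflavin before it ever meets a cell, apparently because the vitamin degrades faster, though the mechanism is unknown.

Your vulnerable ingredient is MPO, which is permanently disabled by the hydrogen peroxide that cultures generate. Disabled enzyme still registers as antigen, so whichever line suffers most damage will seem to make a worse enzyme. Remove the peroxide as it forms:

1. Condition in complete medium containing catalase, away from light, and keep some dishes without catalase for comparison.
2. Titrate from around 0.5 µM, choosing a common dose beyond which no line's specific activity improves.
3. Harvest at 24 hours, refeed with fresh catalase medium, and harvest again at 48. Pool identically for every line.
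4. Add 50 nM catalase and 1 mM PMSF to each harvest, spin, and freeze at −80°C.
5. Immunocapture the MPO, wash out the catalase, and develop with TMB for 30–45 minutes. Run the ELISA in separate wells.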